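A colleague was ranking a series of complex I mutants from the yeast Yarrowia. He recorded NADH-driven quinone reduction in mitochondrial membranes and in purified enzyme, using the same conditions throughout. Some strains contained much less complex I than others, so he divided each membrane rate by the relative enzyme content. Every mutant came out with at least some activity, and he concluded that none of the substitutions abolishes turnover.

Two features of this procedure can make a dead enzyme look alive. The more serious is the electron donor. NADH also feeds NDH2, a piericidin-insensitive alternative dehydrogenase that is present in the membranes and can persist in varying amounts after affinity and size-exclusion chromatography. It may account for a mutant's entire rate.

He should remeasure both kinds of sample with 200 µM deamino-NADH, a substrate that NDH2 hardly touches, and 200 µM decylubiquinone. Each sample needs wells with and without 1 µM piericidin A. Inhibited wild type defines the background, and a mutant that stays at that level in both conditions has no measurable activity. Simply subtracting each mutant's inhibited NADH rate would be unsafe, because some could be truly resistant.

The second problem is the division. At one quarter of normal content, a background reading becomes four times larger and resembles residual turnover. He should first establish which rates exceed background and normalize only those. Content belongs in its own column, measured by the flavin-site reaction of deamino-NADH with APAD⁺.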